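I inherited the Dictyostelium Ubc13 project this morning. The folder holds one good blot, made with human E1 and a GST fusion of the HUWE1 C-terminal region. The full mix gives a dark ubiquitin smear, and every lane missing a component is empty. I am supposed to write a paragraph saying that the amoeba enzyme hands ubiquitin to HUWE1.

I can't write that yet. Truncated HUWE1 can respond to an E2 variant that carries no ubiquitin, so empty lanes don't establish a handoff. Evidence for that is scant, but I can check. I need a reducible thioester band on a nonreducing gel, made without ligase or variant partner. I also need the smear to vanish when I substitute equal, folded Ubc13 with its catalytic cysteine changed to alanine. I'll run the ligase reactions with and without the partner, and look for monoubiquitination and free chains before calling anything inactive.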